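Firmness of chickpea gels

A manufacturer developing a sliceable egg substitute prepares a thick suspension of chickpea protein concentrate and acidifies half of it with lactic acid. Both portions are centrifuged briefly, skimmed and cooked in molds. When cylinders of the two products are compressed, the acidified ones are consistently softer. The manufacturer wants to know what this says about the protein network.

Hardness alone cannot settle this, because it also responds to holes. Acid can weakly gel a concentrated suspension, holding air through a brief spin. Cooking merges those bubbles into voids, whereas setting by pressure would shrink them.

Measure each cooked gel's storage modulus, G′, at small strain, where voids generally matter less, and photograph cut faces. Lower hardness with steady G′ and larger voids suggests defects. If both measurements fall and no voids show, a weaker network is plausible. Visual evidence is only suggestive, since coarse protein aggregates may also soften gels.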